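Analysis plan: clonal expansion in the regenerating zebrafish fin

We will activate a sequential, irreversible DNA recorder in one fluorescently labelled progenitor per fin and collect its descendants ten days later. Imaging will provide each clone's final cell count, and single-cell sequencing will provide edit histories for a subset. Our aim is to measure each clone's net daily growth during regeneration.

Topology and node times will be co-estimated in SciPhy, with a ten-day origin. If resources prevent this, UPGMA trees will be linearly rescaled to ten days for birth-death-sampling fits. We exclude editing-model re-dating of fixed UPGMA topologies because it can overstate growth more than twofold. Sampling fractions will be estimated, as fixing them at counted values can introduce further bias. Because the supporting evidence is narrow and may not transfer to fins, each net rate r will be checked by comparing exp(10r) with the imaged count.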